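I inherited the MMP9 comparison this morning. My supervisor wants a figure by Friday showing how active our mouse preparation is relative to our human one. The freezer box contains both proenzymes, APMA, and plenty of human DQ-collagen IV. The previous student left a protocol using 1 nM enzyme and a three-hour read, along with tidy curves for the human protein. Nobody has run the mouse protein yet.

I cannot assume those tidy curves will carry over. On human collagen IV, I expect the human trace to climb and the mouse trace to sit at background even if the protein is active. That expectation rests on little evidence, so I will check it in a few wells.

For the figure I need something both enzymes cut, which means getting DQ-gelatin. I will use 25 µg/ml for 30 minutes, with dilutions around 0.25 nM human and 1 nM mouse enzyme. Where rates scale with concentration, I will plot blank-subtracted slope divided by concentration.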